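A mass spectrometrist would naturally assume that ubiquitin's fragile thioester link to cysteine cannot last through boiling, a gel and trypsin digestion. With plenty of conjugate and no reducing agent, however, enough modified peptide remains to identify the site. A destructive procedure can leave a readable trace when the detector needs only a fraction of the starting material.

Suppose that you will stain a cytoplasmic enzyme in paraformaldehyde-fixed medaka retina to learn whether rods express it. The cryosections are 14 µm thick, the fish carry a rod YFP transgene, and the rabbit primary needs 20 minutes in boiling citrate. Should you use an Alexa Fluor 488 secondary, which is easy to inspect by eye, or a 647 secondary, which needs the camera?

The first choice works only if preparation wipes out something plentiful, and plentiful things often leave enough to detect. Like the ubiquitin link, YFP might persist, although here persistence does harm, because it would make enzyme-free rods look positive.

In fixed zebrafish retina, boiling that quenches GFP can leave YFP bright enough to explain the entire green rod signal. Nobody knows why, and findings vary between labs. For medaka this is a suspicion to test, so choose 647 and proceed as follows.

1. Image unstained transgenic sections before and after the full retrieval, at your intended staining exposure.
2. Compare them with an identically treated non-transgenic sibling.
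3. Keep 488 dyes out of every round unless YFP drops to that background. Lithium borohydride may not clear it either.
4. Score rods as positive only if their far-red signal is absent from a no-primary section of the same line.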